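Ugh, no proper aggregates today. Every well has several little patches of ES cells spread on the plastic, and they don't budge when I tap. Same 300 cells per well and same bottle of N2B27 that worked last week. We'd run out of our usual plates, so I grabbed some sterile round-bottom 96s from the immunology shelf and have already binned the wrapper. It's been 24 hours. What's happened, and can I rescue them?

Those plates were almost certainly tissue-culture treated, as many immunology round-bottoms are. Your cells stuck where they landed before they could slide together. Even untreated polystyrene can allow some attachment, so if you normally use ultra-low attachment plates, either kind could explain it. The box on the shelf or the ordering record should tell you which you took. With the same medium and cell number working last week, I wouldn't troubleshoot anything else yet.

I'd reseed today from your maintenance culture. The patches are unlikely to lift into single aggregates, and scraping gives uneven clumps. If these are your only cells, rinse with PBS, add about 30 µl of Accutase per well for three to five minutes at 37°C, then pool, dilute, spin and recount. The whole plate started with only about 29,000 cells, so expect to fill fewer wells. They've also had a day attached in N2B27, which makes them fine for practice but unreliable for timed differentiation.

The best replacement is a borrowed U-bottom plate labelled ultra-low attachment or cell-repellent, though untreated suspension plates often work too. Otherwise, coat the wells with an anti-adherence rinsing solution, or treat untreated plastic with sterile 1% Pluronic F-127 for an hour and rinse with PBS. Pluronic is less dependable on tissue-culture treated surfaces. Seed your 300 cells in the usual volume, typically 40 µl, and spin at about 100 to 200 g for two minutes to gather them.

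If you can't get any of those, hang 20 to 25 µl drops of 300 cells from a Petri dish lid over PBS. N2B27 drops can form several small, unequal aggregates, so if size matters, make extras and use only those holding one, which may be few.

Tomorrow you should see one cluster per well that shifts when you tap. Keep a flask going until then, and if they still stick, wait for your usual plates.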